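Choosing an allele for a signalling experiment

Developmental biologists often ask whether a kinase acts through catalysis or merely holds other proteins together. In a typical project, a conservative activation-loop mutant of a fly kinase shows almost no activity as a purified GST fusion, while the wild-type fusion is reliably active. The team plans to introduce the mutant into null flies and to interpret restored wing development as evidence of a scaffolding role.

The allele has been classed as inactive solely on its behaviour when joined to GST, a partner it will lack in the fly. Such a mutant can be active when joined to MBP, even though wild type performs well with either. If it also works in the animal, ordinary catalysis could be mistaken for scaffolding. More replicates or a different phosphate label would leave that error undetected.

Before making flies or trying other substitutions, change the tag. Produce wild type, the candidate and an established kinase-dead control with GST and with MBP, side by side, in several independent batches. Cleave some of each and separate the kinase from the tag, remembering that it may retain the folding and phosphorylation state it acquired as a fusion.

Next, measure both self-phosphorylation and substrate phosphorylation at the same kinase molarity, keeping reactions linear. Calculate the following for every format:

Relative activity = (candidate rate − kinase-dead rate)/(wild-type rate − kinase-dead rate).

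Treat the candidate as inactive in vitro only when all values lie near zero. Consistent activity means that the substitution is tolerated and the allele cannot test scaffolding. If formats differ by more than batches do, record a construct-dependent effect, investigate aggregation, stability and loop phosphorylation, and use a verified kinase-dead allele for the scaffolding question. Detect phosphorylation directly, since aspartate or glutamate replacements can inactivate an enzyme for unrelated reasons.

Finally, express the chosen allele from its native promoter in null flies, include a wild-type rescue, and confirm similar protein abundance. Rescue supports a noncatalytic role only as far as inactivity is secure. Failure to rescue may reflect disturbed regulation and does not by itself prove a catalytic defect.

Tag-dependent verdicts are sparsely documented, their mechanism is unsettled, and tag removal is an unproven safeguard. Running the comparison is how to learn whether this particular allele is affected.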